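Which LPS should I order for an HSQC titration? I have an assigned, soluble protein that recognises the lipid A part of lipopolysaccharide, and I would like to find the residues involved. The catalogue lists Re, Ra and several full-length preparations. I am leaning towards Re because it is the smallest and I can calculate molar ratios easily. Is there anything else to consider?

Start with full-length, smooth LPS, purified of protein, nucleic acid and capsule. Your protein may never touch the O-antigen, but that chain helps the material disperse. Rough forms such as Re and Ra can leave so little accessible ligand that you get a false negative, even with detergent.

Forget molar ratios, since chain lengths vary. Add about 0.1 mg/mL in matched buffer without detergent, and compare each peak's height with its LPS-free height at every step. Some proteins lose whole domains from the spectrum by 0.2–0.5 mg/mL, probably by sticking to micelles, and that cannot pinpoint residues.

If your peaks survive, go to about 0.8 mg/mL, or up to 2 mg/mL if necessary. Compute √(ΔδH² + (0.14ΔδN)²), pick out values exceeding twice the standard deviation, and see whether they form a patch. The shifts will probably be small and unsaturated, and total LPS will not give you a Kd.

The evidence is narrow, coming from one transport system with laboratory-purified LPS, so try your commercial batch on a single sample first.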